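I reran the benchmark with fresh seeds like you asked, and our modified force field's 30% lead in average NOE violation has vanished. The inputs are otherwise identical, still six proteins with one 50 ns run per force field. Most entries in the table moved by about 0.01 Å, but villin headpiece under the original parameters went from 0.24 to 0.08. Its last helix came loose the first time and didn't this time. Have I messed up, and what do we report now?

Nothing here suggests you messed up. The lead apparently came from one chance event in villin, and a single 50 ns run can't tell us how often that happens under either force field. For now, we report no detectable difference.

1. Keep both sets and show the values per protein and run, including the loose helix, since we have no grounds to discard it.
2. Bring every protein up to five seeds per force field, which costs another 1.8 µs. Fix that number now so the results don't decide when we stop.
3. Pool the seeds with r^-6 averaging before calculating violations, since NOEs are ensemble averages. Report the mean paired difference across the six proteins with its confidence interval, leaving out each in turn, especially villin.

A general ranking would probably need dozens of proteins and several metrics, because proteins vary and gains in one metric can hide losses in another. Claiming that our modification stabilises that helix would take a separate test, with perhaps twenty villin runs per force field.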